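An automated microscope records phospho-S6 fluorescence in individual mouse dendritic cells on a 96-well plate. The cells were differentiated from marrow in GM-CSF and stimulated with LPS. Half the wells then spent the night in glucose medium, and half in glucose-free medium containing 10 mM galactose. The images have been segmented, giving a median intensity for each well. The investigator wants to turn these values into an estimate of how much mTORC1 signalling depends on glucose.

The telling detail is that every well lacking glucose contains galactose. To see why it matters, work back from the fluorescence.

Phospho-S6 follows mTORC1, which AMPK inhibits when energy is scarce. Energy comes from two sources:

ATP supply = glycolytic ATP + respiratory ATP.

In glucose, the first term dominates, because activated dendritic cells block their respiration with nitric oxide. In galactose, the first term shrinks, but nitric oxide production stops and the second term grows. The sum remains adequate, AMPK stays off, and fluorescence barely changes. When glucose is lowered without a substitute, supply falls short and AMPK activates. It follows that the estimate requires a new plate with glucose alone reduced.

1. Stimulate with LPS for 8 hours in normal medium, allowing the glycolysis that early activation requires.
2. Wash into media with dialysed serum and 10, 4, 2, 0.5 or 0 mM glucose, with no other sugar.
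3. Add comparison wells containing 10 mM galactose, glucose plus galactose, and glucose plus 20 nM rapamycin. The mixture should match glucose alone.
4. After about 20 hours, mark dead cells, fix, stain and image. Exclude the dead cells.
5. Let H be the intensity in 10 mM glucose, R the intensity with rapamycin, and L the intensity at a lower glucose concentration. The signal attributable to mTORC1 is H − R, and the signal lost is H − L. The fraction lost is therefore (H − L)/(H − R).
6. Blot sister cultures for pACC, pS6K, pS6 and HIF1α. The argument predicts higher pACC and lower pS6K in low glucose, with little change in galactose. HIF1α should be lost in both, since it also needs glucose by another, unresolved route.
7. Test the two supply terms. In galactose, basal acidification minus acidification after 2-deoxyglucose should fall, while basal oxygen consumption minus consumption after oligomycin should rise.

The underlying evidence is qualitative and comes from one culture system, so it predicts the direction of these changes. Their size must come from your plate.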